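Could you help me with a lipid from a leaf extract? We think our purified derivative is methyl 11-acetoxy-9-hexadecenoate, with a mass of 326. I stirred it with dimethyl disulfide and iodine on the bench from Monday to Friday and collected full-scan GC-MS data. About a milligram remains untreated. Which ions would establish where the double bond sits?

The peaks from such a reaction come mainly from displacement of the allylic acetate. Sulfur enters at either end of the three-carbon unit, giving two mono(methylthio) alkenes, so the textbook gain of 94 is the wrong thing to seek.

Start with mass 314. Your proposed flanking groups weigh 157 and 71, and adding 86 predicts m/z 243 for one isomer and 157 for the other. Step through the scans, since the two may coelute. Together they should make up somewhat over half the mixture. Tris(methylthio) material stays minor even by Friday, at mass 408 with fragments at 217 and 131. Those shares are only lightly established, so compare your own peak areas.

This identifies carbons 9 to 11 without implying two natural isomers. Hydrogenate your spare material over Adams' catalyst and read the alpha-cleavage ions. Oxygen at carbon 11 would confirm the 9-ene.

If you try the free alcohol, one day gives chiefly the ordinary bis(methylthio) adduct, but subsequent acid hydrolysis destroys it and leaves mostly thioethers.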